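A small disabling change often leaves some function behind, and a little can go a long way.

Take the secreted protein GDF15, which is cut to make its mature form. Mutate the cutting site, and Caco-2 cells still release mature-sized protein, possibly by cutting nearby. Its effects may then be credited to the uncut precursor.

Or take an adrenaline receptor with a mutation said to disconnect it from signalling. Overexpressed, it still gives a sizeable calcium response, probably because amplification makes a few surface receptors enough. In both cases, the label promises a zero that the cells don't deliver.

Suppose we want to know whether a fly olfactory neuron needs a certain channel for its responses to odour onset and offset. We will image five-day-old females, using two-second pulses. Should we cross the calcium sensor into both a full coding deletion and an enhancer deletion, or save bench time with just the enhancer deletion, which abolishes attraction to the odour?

Use of the enhancer allele alone would treat an altered gene as an absent one, and whatever survived would look independent of it. Like the cutting site, the enhancer may not be the only route, and like the receptor, a little channel might suffice.

In flies that is a suspicion, but worms give it weight. Their AFD neuron has a late CO2-evoked rise that is enhanced in the promoter mutant tax-2(p694), yet absent in the null tax-2(ot25), for unresolved reasons. Neither allele removes the whole response.

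So image both fly alleles beside wild type, score onset and offset separately, and judge requirement from the coding deletion. Measure resting brightness first, because the worm null dims sensors driven by gcy-8, and your driver might suffer too.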